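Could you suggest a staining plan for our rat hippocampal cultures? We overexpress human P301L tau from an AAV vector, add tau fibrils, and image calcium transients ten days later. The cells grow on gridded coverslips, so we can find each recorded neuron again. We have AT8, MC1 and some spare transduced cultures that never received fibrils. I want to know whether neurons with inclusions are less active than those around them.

Pilot AT8 on seeded and unseeded transduced cultures without detergent extraction, which can hide early pathology. With viral overexpression, both may stain strongly. If so, classify inclusions blind using MC1 and omit an early-pathology class. If AT8 separates the cultures, keep that stain and score diffuse or punctate signal above the unseeded baseline as its own class.

Either way, compare activity in inclusion-negative neighbours with unseeded transduced neurons, because impaired controls shrink your effect. Evidence for hidden pathology is thin and varies between labs, so check it in your rat cultures.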